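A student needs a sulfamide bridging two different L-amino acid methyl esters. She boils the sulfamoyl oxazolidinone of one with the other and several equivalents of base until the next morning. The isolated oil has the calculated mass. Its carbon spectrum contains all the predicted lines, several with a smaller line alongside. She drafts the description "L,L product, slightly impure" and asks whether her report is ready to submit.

Question 1. What would that quick description get wrong?

It dismisses what may be a substantial amount of diastereomer. Hot base probably removes and replaces the α-protons, so paired lines are a foreseeable result of her procedure. The mass would be unchanged. She should integrate resolved methoxy proton signals in crude and purified samples, then verify the assignment by adding authentic L,D material.

Question 2. If each centre independently ended up 20% inverted, how much unwanted diastereomer would form?

Exactly one centre must be inverted, so the fraction is p(1−q) + q(1−p), where p and q are the inverted fractions. Here that is 0.16 + 0.16, or 32%. Washing with acid removes none of it.

Question 3. How should she repeat the synthesis?

She should apply heat only while base is absent. Heating one ester hydrochloride with sulfuryl chloride gives its sulfamoyl chloride. After removing excess reagent, she mixes this with the second salt, chills it in ice, adds triethylamine last and stirs for half an hour at room temperature. This avoids the suspected cause, but support is limited to a few substrates, so she must determine the ratio again.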